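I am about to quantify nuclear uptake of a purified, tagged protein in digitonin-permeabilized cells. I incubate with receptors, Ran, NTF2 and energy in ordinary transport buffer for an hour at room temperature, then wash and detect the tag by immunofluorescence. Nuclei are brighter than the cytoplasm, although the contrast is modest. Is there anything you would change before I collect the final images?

Yes, supplement the transport reaction with 0.01% Triton X-100, measured accurately from an intermediate dilution. Recombinant protein can adhere to what remains of the cytoplasm and resist washing, so good import yields poor contrast. Avoiding all detergent for the envelope's sake leaves that background in place, whereas nuclei can tolerate this trace and continue importing.

First run three matched samples containing Triton, 1% BSA or neither. Expect Triton to be a little cleaner than BSA, although the benefit is not well established across proteins and cells. Use the whole 10 mg/mL of BSA, because the customary tenth of that may be too little.

Next, verify the barrier at the end of the hour. Stain for an intranuclear protein such as PARP, leaving detergent out of the staining steps. You want unstained nuclei, with staining in a 0.25% Triton control. Because antibodies are large, test a dextran comparable to your protein as well. Uptake should also fail without receptors or energy.

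Collect at least 30 cells per condition using whichever intact preparation has the least background. Should Triton cause leaks, lower it or switch to BSA.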